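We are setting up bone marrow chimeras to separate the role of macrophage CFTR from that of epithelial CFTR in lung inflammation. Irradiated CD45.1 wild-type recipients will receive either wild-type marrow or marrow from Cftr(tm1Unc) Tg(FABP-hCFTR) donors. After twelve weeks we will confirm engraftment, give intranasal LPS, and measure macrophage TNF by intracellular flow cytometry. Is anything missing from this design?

Change the donors before irradiating anything. Their human CFTR transgene travels with the marrow and is expressed in macrophages despite its intestinal promoter. Whether it restores function is unsettled, but normal TNF staining would not show that CFTR is dispensable.

Transplant from transgene-free Cftr nulls and their wild-type littermates. After engraftment, sort donor-derived lung macrophages and test DNase-treated RNA for both the disrupted mouse region and human CFTR, with positive controls for each. Confirm with an antibody recognizing both species, since engraftment establishes only where the cells came from.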